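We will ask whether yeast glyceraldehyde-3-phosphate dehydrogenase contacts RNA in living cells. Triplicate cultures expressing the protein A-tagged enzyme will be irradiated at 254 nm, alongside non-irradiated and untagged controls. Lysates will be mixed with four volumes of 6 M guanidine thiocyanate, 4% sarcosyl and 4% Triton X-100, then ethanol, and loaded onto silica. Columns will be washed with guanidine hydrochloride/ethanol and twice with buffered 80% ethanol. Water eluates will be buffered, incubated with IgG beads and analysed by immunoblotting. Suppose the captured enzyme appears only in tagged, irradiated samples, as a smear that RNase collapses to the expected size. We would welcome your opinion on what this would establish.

This result would be good evidence that the tagged glyceraldehyde-3-phosphate dehydrogenase directly contacts RNA in living yeast.

Irradiation at 254 nm links protein to nucleic acid only where they are essentially touching. Guanidine and detergents disrupt noncovalent complexes, so the enzyme is retained on silica through its attached nucleic acid. Its absence without irradiation argues against free protein sticking to the column or associating after lysis, and the untagged control ties the signal to the tagged enzyme. RNase collapse of the smear identifies the attached material as RNA of varying length.

One might wonder whether the tag could still bind IgG after such harsh treatment. Protein A domains are small, lack disulfides and refold readily, and the denaturants are washed away before the eluate is buffered. Moreover, failed refolding would remove signal, and could not create a tag-dependent, UV-dependent smear. The capture itself shows that enough tag is functional.

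The RNAs involved, the fraction of enzyme bound and the function of binding remain questions for later work, but the contact would be established.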